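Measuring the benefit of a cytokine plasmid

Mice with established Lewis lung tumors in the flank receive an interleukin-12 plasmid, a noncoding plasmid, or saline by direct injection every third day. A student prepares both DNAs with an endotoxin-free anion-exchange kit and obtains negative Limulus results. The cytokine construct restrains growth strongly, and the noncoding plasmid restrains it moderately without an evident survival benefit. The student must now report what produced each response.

A quick report would assign the moderate response to CpG motifs and the remainder to interleukin-12, and both claims could be wrong. Kit-purified DNA can contain bacterial immunostimulants to which the Limulus assay is blind. Such material may slow tumors by itself and may also act as an adjuvant for the cytokine, so subtraction cannot reliably correct for it.

The remedy is to repurify both plasmids identically by Triton X-114 phase separation, with endotoxin-free reagents, setting aside some untreated noncoding DNA.

First condition the detergent. Combine it with ten volumes of TE at pH 8.0, stand it at 4°C for six hours, and move it to 37°C overnight. Retain the lower layer without the hazy interface. After three such rounds, store it at 4°C.

Next, prepare the plasmid at 0.8 mg/ml in TE and make it 0.3 M in sodium acetate, pH 5.2. Vortex with 0.03 volumes of conditioned detergent. Follow 15 minutes on ice with ten minutes at 37°C, then centrifuge at 400 × g for two minutes. The centrifuge must be at room temperature because cold reunites the phases. Draw the upper, aqueous layer into a fresh tube and extract it twice more. Precipitate with 0.7 volumes of room-temperature isopropanol, collect the pellet, and wash it in cold 70% ethanol. Let it dissolve in TE at 4°C over one to two days before dilution in PBS.

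The decisive test is in animals, since the endotoxin result was already negative. Compare growth curves for saline and for the same noncoding batch with and without extraction, equalizing dose and supercoiled content. Extraction preserves the sequence, so loss of the delay implicates a contaminant, whereas persistence justifies studying DNA sensing. This check matters because the evidence comes from a single laboratory and the substance remains unknown.

Finally, report the extracted cytokine plasmid's benefit relative to extracted noncoding plasmid, which may retain slight activity.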